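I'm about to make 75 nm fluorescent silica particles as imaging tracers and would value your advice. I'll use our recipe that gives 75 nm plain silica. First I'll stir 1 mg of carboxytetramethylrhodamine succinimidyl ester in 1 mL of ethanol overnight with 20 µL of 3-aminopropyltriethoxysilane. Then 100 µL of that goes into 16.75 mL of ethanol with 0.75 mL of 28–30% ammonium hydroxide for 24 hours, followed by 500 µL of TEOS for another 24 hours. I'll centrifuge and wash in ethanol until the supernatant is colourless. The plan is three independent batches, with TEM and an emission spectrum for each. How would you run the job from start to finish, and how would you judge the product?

I'd expect fluorescent spheres near your usual 75 nm. Could the label shift nucleation? Aminosilane can, but you're transferring only about 8 µmol against 2,200 µmol of TEOS, roughly 0.4%. The dye is under 0.01%, and ammonia swamps the added amine, so any shift should be modest.

I'd conjugate in dry ethanol, protect everything from light, and keep the vessels capped, with identical temperature and stirring. Sonicate between washes, and check that the last supernatant doesn't fluoresce. Then measure a couple of hundred particles per batch by TEM, looking for unfused spheres, one narrow size distribution and emission near 575–580 nm. Your recipe should carry over as written.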